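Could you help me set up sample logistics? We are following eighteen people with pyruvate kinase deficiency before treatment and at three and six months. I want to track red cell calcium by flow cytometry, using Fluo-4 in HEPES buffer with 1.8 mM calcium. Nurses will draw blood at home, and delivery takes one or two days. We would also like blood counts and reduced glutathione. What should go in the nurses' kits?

Most people would pack heparin tubes and an ordinary mailer, hoping to keep the cells close to their natural state. Unfortunately, a warm journey drains their energy and leaves them leaky, so they light up in calcium buffer. A slow delivery could then look like a change with treatment. Unchilled EDTA is no cure.

The items that matter most are a citrate-phosphate-dextrose-adenine (CPDA) tube and a 4°C shipper. You can return calcium to well-preserved cells at the bench, so do not worry that citrate binds it.

Start with a rehearsal. The case for chilled CPDA rests on a little microscopy of healthy cells, other groups' experience is mixed, and its use for cytometry is plausible but untested. Your patients' cells also make ATP poorly even when given glucose. Run patient and healthy samples immediately, then after 24, 48 and 72 hours in the shipper, shaking them periodically. Express every reading as a fraction of that person's fresh reading. Approve only transit times whose drift is minor against the treatment response you hope to detect. If none passes, replace home draws with laboratory visits.

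Next, instruct the nurses to fill each tube to its line, cool it straight away and keep a spacer between it and the cold packs. They must not substitute a coagulation citrate tube. Each box also needs a healthy person's blood, treated the same way.

On receipt, work out percent hemolysis: 100 × (1 − hematocrit fraction) × plasma hemoglobin / whole-blood hemoglobin. Losing fragile, bright cells could mimic improvement.

Then wash and stain with both glucose and calcium in your buffer. Follow the signal over time during setup, as it may overshoot, and always acquire at the same point after it settles.

Add a chilled EDTA tube for counts, because CPDA lowers hematocrit by roughly 15%. Measure glutathione only on fresh blood, since you can lose about a third in a day despite cooling.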